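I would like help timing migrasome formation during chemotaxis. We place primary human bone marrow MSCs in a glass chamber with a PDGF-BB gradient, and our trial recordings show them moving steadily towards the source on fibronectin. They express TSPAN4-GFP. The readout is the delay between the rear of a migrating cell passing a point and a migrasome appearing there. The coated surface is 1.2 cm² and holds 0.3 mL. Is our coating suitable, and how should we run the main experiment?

Your coating is suitable. I would question it if you simply wanted the most migrasomes on each cell. MSCs also generate them without travelling, as their margins pull inward, so a surface chosen for motility can lose out to poly-L-lysine on yield. But your clock starts when a migrating cell's rear passes a point. Stationary cells supply no such events, and you already know that fibronectin supports the movement you need.

1. Prepare fibronectin at 20 µg/mL and add 0.3 mL. This supplies 6 µg over 1.2 cm², or 5 µg/cm². If your trials used another dose successfully, you can keep that dose throughout.
2. Plate cells from passages 3–5 thinly enough that each trailing network can be traced to its source.
3. Let them attach, then establish the gradient in the medium used for your trials. Begin recording at a consistent time, around a day after plating.
4. Keep temperature and pH stable, focus close to the glass, and leave room in the frame behind each cell. Start with an image every few minutes, using low illumination.
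5. Define in advance how much displacement qualifies a cell as migrating and what qualifies as a new migrasome. Include the small triangular stage, since waiting for a large sphere would lengthen the apparent delay.
6. For each migrasome, work backwards through the movie to the frame in which the rear cleared its position. Subtract that time from the time of first appearance.
7. Follow every included stretch of trail for the same duration. Otherwise, stretches laid down near the end will contribute only short delays.
8. Calculate a median for each cell and compare the results across three independent experiments.

Use cells with similar, modest reporter brightness, because extra TSPAN4 can itself promote migrasome formation.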